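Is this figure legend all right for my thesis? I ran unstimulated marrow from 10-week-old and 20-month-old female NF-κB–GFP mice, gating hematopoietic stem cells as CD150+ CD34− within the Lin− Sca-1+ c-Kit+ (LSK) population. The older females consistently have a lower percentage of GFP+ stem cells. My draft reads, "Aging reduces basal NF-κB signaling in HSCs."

**Best answer:** Hold that legend, because signaling could actually be higher. Your reporter may miss faint activity, and strongly activated old HSCs may differentiate out of your gate, although neither explanation is proven.

Check fresh LSK cells for phospho-p65 (Ser536), and HSCs for Il6 mRNA and surface IL-6R and TLR4. Keep "reduces" only if those drop too. Before explaining the GFP result, compare induction by LPS plus Pam3CSK4 across ages, and replate colonies from sorted GFP+ and GFP− HSCs. Raised endogenous readouts, intact induction and a greater GFP+ replating disadvantage in old mice would favor loss of activated cells.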